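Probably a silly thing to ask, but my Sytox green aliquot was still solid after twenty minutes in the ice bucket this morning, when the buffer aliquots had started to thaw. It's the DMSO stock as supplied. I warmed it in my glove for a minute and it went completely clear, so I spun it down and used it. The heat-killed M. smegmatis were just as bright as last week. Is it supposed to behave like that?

Yes, that's normal. DMSO freezes at about 18°C, so it stays solid on ice and can even freeze on a cool bench. Warming it briefly and spinning it down was the right thing to do. The clear solution and unchanged heat-killed signal show that the dye is fine, so you can use today's data.

Next time, thaw it at room temperature in the dark and let it warm fully before opening, since DMSO absorbs moisture. Mix and spin it before pipetting, then return it to the freezer tightly capped.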